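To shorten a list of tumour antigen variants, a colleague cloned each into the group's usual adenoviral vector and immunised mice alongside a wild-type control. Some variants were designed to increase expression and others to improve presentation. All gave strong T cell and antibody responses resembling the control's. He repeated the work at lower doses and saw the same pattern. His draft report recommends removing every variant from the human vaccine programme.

The recommendation is premature, because these data establish a tie only for adenovirus in mice. A potent vector can make a mediocre antigen perform as well as a good one. The lower doses do not settle the matter, since dilution may reduce the number of transduced cells while leaving each with more than enough antigen. That explanation is unproven, the evidence rests on one antigen, and nobody knows how large an advantage can be concealed. He can check his own variants as follows.

1. Above all, compare them with wild type in a weaker format before removing any. Start with an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles. If only antibodies matter, 5 µg protein in squalene emulsion is an alternative.
2. Pilot wild type first, adjusting the dose until responses are clearly detectable yet well short of those from adenovirus.
3. Budget for roughly ten mice per group, then refine with n ≈ 16(s/log10 F)². Here s is the standard deviation of log10 responses and F is the fold gain worth finding. Testing several variants requires more animals.
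4. Assay against wild-type antigen, and report variant-to-wild-type ratios with confidence intervals for each platform separately.
5. For changes meant to act in antigen-presenting cells, transduce monocyte-derived dendritic cells from about six human donors, testing every vector in every donor. Read surface antigen and viability at 48 hours, and autologous T cell expansion if possible. Mouse cells can miss an effect present in human ones.
6. Retain variants that win reproducibly in a sensitive test and do no worse in the intended vector, confirming their folding with conformation-specific antibodies. Remove those for which the sensitive tests also rule out a useful gain.

Any survivor will still need direct tests of tumour protection and of benefit in the final vector.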